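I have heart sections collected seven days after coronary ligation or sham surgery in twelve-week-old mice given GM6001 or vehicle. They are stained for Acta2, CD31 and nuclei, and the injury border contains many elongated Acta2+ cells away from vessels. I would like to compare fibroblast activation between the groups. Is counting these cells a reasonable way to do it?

Counting interstitial Acta2+ cells is standard, though it misleads in resected adult zebrafish hearts. There, fibroblasts induce postnb and fn1a/b without detectable acta2 induction, and the extra Acta2+ cells under GM6001 lack a col1a2 reporter, making even "myofibroblast-like" unjustified. Your animals are adult mice, whose cardiac fibroblasts do induce Acta2 after injury, so go ahead. Use CD31 to locate vessels and exclude their smooth muscle. Count the remaining Acta2+ cells per unit area in matched border regions, blinded to treatment, and compare groups using one average per mouse.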